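Molecules tested without their usual surroundings often interact more weakly than they really can. Trimers of the synaptic protein gephyrin, mixed with a shortened form of their partner collybistin in plain buffer, yield no complex that survives chromatography. Brain lipids allow assembly, probably by favouring contacts between gephyrin molecules.

Likewise, an uncleavable mutant of the protease matriptase looks inactive when its partner, prostasin, is supplied in solution. It signals well with membrane-anchored prostasin, probably because the two need to share a membrane. Both simplified tests omit a source of support.

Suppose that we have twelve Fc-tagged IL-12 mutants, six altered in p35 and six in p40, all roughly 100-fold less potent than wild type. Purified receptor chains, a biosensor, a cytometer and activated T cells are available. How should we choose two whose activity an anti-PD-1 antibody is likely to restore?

A purified chain lacks its companion, much as gephyrin lacks lipid and soluble prostasin lacks a membrane. It can therefore make a mutant seem unable to attach when it still binds cells. Here the error promotes a bad candidate, since poor attachment is what we want. On the limited evidence available, a p35 mutant that retains cell binding gains almost nothing from targeting, probably because p40 already tethers it.

Select for lost binding to the complete receptor on cells. Titrate from 10 pM to 1 µM by flow cytometry, without targeting antibody, subtracting receptor-negative background. Starting with the p40 set, take two poor binders that still signal at high doses. Then measure rescue against matched irrelevant-antibody fusions.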